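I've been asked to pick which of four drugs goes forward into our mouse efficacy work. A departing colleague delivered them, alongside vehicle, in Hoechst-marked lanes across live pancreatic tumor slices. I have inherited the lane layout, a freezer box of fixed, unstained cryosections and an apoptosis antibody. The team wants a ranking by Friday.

My ranking depends on knowing which tissue received which drug. Hoechst holds that record, but the first wash could spread it to every nucleus, despite fixation, and I might credit the wrong compound. So I'll warm the slides sealed with desiccant, air-dry them in darkness and photograph the lanes dry, with no mountant. Only then will I stain, align by edges and holes, and score apoptosis against vehicle at the transferred lane positions. The evidence for spreading is only qualitative, so I'll also compare a spare before and after wetting.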